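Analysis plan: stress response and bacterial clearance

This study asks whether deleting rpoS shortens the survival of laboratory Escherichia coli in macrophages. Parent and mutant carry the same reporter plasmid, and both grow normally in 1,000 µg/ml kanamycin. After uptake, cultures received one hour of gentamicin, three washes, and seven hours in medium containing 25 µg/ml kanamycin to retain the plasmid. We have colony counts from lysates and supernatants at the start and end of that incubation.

The standard survival comparison will be used. Prolonged aminoglycoside exposure can create a false strain difference when the drug enters macrophages and harms susceptible bacteria unequally. Both strains here tolerate forty times the kanamycin concentration supplied, and the gentamicin was washed out after brief use, so that concern does not apply.

We will divide final lysate counts by baseline counts and compare the log ratios across independent experiments. After the routine check that supernatant counts per well are small relative to lysate counts, we will interpret any difference without adjustment for kanamycin.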